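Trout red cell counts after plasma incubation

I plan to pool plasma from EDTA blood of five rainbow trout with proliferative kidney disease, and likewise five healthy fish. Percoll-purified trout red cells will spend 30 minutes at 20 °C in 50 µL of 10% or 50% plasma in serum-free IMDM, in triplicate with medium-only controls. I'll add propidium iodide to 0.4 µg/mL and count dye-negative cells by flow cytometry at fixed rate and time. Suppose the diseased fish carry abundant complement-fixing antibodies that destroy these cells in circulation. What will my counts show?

Your counts will probably understate the destruction, and may look much the same for diseased plasma, healthy plasma and medium. Lysis is especially unlikely at 50% plasma. Any loss of cells is more likely at 10%, giving a backwards dose response.

The reason is the EDTA. Antibody-triggered complement activation needs calcium for C1 and magnesium to assemble the C3 convertase, and EDTA binds both. Antibodies can still coat the cells, but coated cells remain intact, exclude propidium iodide and are counted as live.

IMDM supplies roughly 2.3 mM calcium and magnesium combined, while plasma from a standard EDTA tube carries roughly 5 mM chelator or more. At 50% plasma, the EDTA is likely to match or exceed the cations from medium and plasma together. At 10%, the cations are in excess, so complement can work, but it and the antibodies are diluted tenfold. Whether that gives measurable lysis of trout cells in 30 minutes would need testing. Agglutination could also reduce event counts without any killing.

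Use fresh serum kept cold after clotting, or restore calcium and magnesium to the plasma with a little heparin to prevent clots. Include heat-inactivated and EDTA-treated serum as negative controls, and rabbit red cells to confirm complement activity. Adding fresh healthy trout serum would cover complement already consumed in the sick fish. A flat result from the present design would not rule out the antibodies.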